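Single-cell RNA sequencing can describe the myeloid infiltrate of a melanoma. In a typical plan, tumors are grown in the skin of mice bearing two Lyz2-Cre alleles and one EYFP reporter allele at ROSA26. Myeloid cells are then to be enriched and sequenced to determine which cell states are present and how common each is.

The customary YFP sort discards every unlabeled myeloid cell. In one mammary model with stabilized β-catenin, that means about four in five tumor neutrophils and half of tumor monocytes and macrophages, although lung neutrophils are missed less often and alveolar macrophages rarely. Melanomas may behave differently, and reports already vary by laboratory. Measure labeling within antibody-defined populations in about three endpoint mice, using Cre-negative tumor thresholds and identically processed lung as a positive control. Until good coverage is confirmed, load the sequencing run with live CD45+ cells selected by myeloid surface markers.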